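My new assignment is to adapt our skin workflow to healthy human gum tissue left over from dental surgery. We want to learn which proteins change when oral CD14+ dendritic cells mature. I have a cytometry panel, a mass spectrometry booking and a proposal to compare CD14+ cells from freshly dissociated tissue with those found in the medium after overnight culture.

Crawling out is itself a selection. In healthy dermis, non-autofluorescent CD14+ emigrants are essentially CD1c+ dendritic cells, while CD1c− macrophages stay put. If gum behaves likewise, macrophage proteins would seem to vanish with maturation. Results are mixed even for skin, so I must test this first. I will stain fresh digest, emigrants and digested leftover tissue for CD14 and CD1c, and culture sorted CD1c− cells for a day. If they stay behind and remain negative, I will send only CD14+CD1c+ cells from each preparation for proteomics.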